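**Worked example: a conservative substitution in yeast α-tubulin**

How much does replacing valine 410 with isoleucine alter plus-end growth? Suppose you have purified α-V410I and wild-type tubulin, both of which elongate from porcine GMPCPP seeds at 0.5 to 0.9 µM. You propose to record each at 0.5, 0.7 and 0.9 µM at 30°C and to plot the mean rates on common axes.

The deciding fact is that both proteins grow over the same range. Extra work arises when an active, assembly-favoring mutant yields no measurable seeded growth at wild-type concentrations. One then titrates downward, compares slopes if the ranges are separate, and tries an equal mixture with wild type if no range exists. V410I presents no such difficulty, so each mutant rate has a directly comparable wild-type rate. Run the three matched concentrations with pure proteins, and report the differences as the effect of the substitution.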